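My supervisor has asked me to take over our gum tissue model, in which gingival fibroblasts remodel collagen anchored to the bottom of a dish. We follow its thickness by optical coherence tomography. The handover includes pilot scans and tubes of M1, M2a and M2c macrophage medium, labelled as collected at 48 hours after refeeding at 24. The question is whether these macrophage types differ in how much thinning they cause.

I should measure what the macrophages secrete during their first 24 hours and recreate it in medium free of polarising stimuli. The inherited tubes miss that window. Refeeding removes the opening pulse of M1 cytokines, so I could see equal thinning from cells whose output was originally very different. Raw early medium will not settle things either, as leftover stimuli can influence compaction.

My first task is to obtain paired early and late collections from three fresh cultures. I need concentrations for the transient factors (TNF-α, IL-1β and IL-18), the lasting ones (IL-8, MCP-1 and TGF-β), IL-12 and the cytokines we add. Unless the late samples stay distinctive, the early averages become my recombinant recipes.

Next comes the test I must not skip. With serum matched, a recipe with its stimuli put back ought to thin the collagen like its parent medium over 72 hours. Passing that lets me compare the stimulus-free recipes.

Little evidence exists beyond skin fibroblasts, so I will scan late-medium constructs alongside them and restrict my claims to the proteins I supplied.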